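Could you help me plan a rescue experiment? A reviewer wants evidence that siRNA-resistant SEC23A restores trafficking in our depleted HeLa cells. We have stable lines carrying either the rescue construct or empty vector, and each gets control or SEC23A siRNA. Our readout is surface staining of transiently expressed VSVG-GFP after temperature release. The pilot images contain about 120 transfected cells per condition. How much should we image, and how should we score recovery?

Build the experiment around your brightest VSVG cells, because they have the largest defect to rescue. As a tentative guide, depletion costs them about a third of their transport, while dimmer cells lose about a tenth, probably because SEC23B covers light loads. In a pooled average, successful and failed rescue could look alike.

1. Image 250 to 500 healthy, cargo-positive cells per condition in each independent replicate, avoiding saturation and setting no upper expression limit. You want at least 50 to 100 high expressers, and your pilot supplies only about 24.
2. Define high as the top fifth of total GFP in the empty-vector, control-siRNA sample. Split the rest into low and medium, and use these boundaries throughout that replicate.
3. Compute each cell's background-corrected surface/total ratio. For each line and class, R is the knockdown median over the control median.
4. Report all classes, but judge rescue by whether high-class log R rises toward zero in the rescue line across replicates.
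5. Confirm that high-class expression is similar between conditions, since a lighter load could mimic recovery. Check that moving the cutoff preserves your conclusion.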